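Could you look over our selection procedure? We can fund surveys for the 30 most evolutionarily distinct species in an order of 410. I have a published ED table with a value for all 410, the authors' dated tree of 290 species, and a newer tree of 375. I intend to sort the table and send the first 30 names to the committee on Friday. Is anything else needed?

A straight sort could fund species whose scores were overestimated and drop others that deserve a place. The original tree lacks 120 of your species, so their values must have been imputed. The other 290 may well be sound.

First, flag those 120 and read how they were scored. Expect averages of a genus or family to overshoot by around two fifths, and schemes that divide up relatives' ED to undershoot by as much as half. Even hybrids can miss for individual species or clades. Look well below rank 30 too.

Next, use the newer tree as a fixed, dated backbone. Constrain its 35 absent species to their genera or families, and sample complete trees with PASTIS and MrBayes under a pure-birth prior. Run picante::evol.distinct with type = "fair.proportion" on each. Send the committee the 30 highest medians, with the fraction of trees in which each species qualifies.

Findings differ between labs, so plot published against recalculated values, coloured by scoring method. If the tree-derived points also leave the 1:1 line, investigate dating and sampling.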